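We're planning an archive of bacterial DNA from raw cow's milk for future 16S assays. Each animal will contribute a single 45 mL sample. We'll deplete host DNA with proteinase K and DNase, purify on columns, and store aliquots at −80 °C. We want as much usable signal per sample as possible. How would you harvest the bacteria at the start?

Harvesting will bring down a bulky bystander along with your cells. Wherever that happens, the order of work can matter, because keeping material apart may be easier than separating it after it has been crushed together.

Your bystander is casein, which forms a clotted pellet when untreated milk is spun and probably then compromises the proteinase K step. A quick EDTA treatment at that stage leaves only a quarter to a third of the signal available with earlier addition, and you would have no milk left for another attempt.

Give the EDTA to the liquid milk. Combine each sample with 3 mL of 0.5 M EDTA at pH 8.0 and 2 mL TE, and only then spin for 20 minutes at 13,000 × g and 4 °C. Discard the fat and all but 1 mL of supernatant. Resuspend the pellet, which should be unclotted, spin for a minute at 16,000 × g, and keep it in 100 µL for depletion.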